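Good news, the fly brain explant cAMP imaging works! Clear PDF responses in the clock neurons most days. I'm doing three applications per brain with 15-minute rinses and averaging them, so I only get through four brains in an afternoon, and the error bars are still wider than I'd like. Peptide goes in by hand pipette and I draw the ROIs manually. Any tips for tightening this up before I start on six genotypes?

I'd switch to one application per brain and image more brains. The brain is your unit of replication, so repeats do little if most of the variation is between animals, and later responses may be affected by incomplete recovery or rundown. Check this in your existing data by plotting response against application number, then comparing the between-brain SD of first responses with that of the averages. If they're similar, drop the repeats and you could probably double your throughput.

Next, standardize delivery, since hand pipetting varies mixing and can move the brain. Gravity perfusion at about 2 mL/min with a switching valve is enough, and a dye run will show the arrival time. If you keep the pipette, add a fixed volume at a marked position into a fixed bath volume. Run a quick concentration series from about 10 nM to 10 µM and work near the EC50, because saturation can hide differences in sensitivity.

Getting responses on only most days makes me suspect peptide handling or circadian timing. Use single-use aliquots in low-binding tubes, dilute freshly into saline with 0.1% BSA, and image age-matched, entrained flies in the same zeitgeber window. Finish each brain with 10 to 50 µM forskolin. If that works but PDF fails in controls, suspect the peptide or its delivery. If both fail, suspect the prep or imaging. Avoid normalizing to forskolin if your genotypes could affect cyclase.

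Manual ROIs are fine if you correct motion, subtract background and draw them on the baseline image, blind to genotype. Keep neuron classes separate, especially small and large LNvs, since the large cells normally respond little to PDF. Measure a fixed response window and average to one value per class per brain.

For the six genotypes, interleave them with controls every day and include day in the analysis. Set your sample size from the pilot SD. Detecting a one-SD difference at 80% power takes about 17 brains per group, before correcting for multiple comparisons.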